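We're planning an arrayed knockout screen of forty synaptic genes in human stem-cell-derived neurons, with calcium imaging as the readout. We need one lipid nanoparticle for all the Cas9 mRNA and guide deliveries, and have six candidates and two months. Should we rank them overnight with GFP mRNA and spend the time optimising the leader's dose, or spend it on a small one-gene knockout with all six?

Your first route makes its irreversible choice on a surrogate. That is economical if the surrogate and the real task favour the same candidates. If they make different demands, later optimisation only polishes whichever candidate suited the surrogate.

GFP rewards delivery of a single short RNA. Your screen needs lengthy Cas9 mRNA and a small guide to be active in the same neuron. Settle on a particle that does this badly, and unedited cells will dilute the calcium phenotypes, making important genes look dispensable.

Take the second route. With these neurons, a formulation can outshine another severalfold and still lose to it at editing. The reason is probably how each packages, protects or releases its contents, and there is too little evidence to say how often it happens.

Buy small quantities, and give all six the same modified guide with an equal mass of Cas9 mRNA. Use 125 ng total RNA per 20,000 cells in 100 µL, and a lower dose in case the first saturates, with at least three wells apiece. Wait about two weeks to sequence, as earlier samples can understate editing, and weigh mean indels against viability. Start a second differentiation in the meantime, so you can confirm the winner with fresh particles before buying for forty genes.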